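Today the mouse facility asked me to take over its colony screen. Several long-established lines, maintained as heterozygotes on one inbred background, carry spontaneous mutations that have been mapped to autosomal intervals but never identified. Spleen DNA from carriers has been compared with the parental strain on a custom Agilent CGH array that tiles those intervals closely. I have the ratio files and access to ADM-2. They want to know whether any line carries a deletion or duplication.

I should call loosely and then ask whether individual probes show a whole copy's worth of change. That means threshold 6, no Fuzzy Zero, and centralization and GC correction applied. I'll take intervals down to two probes with an absolute log2 average above 0.3. To survive, each needs at least one probe in three at +0.5 or higher for gains, or −0.8 or lower for losses. Three-probe intervals need two.

My reasoning is that the mutation could be tiny. Because the score grows with the square root of probe number, a small real deletion may just make 6 while a wide, gentle wave exceeds 8. Stricter scoring might throw away every second true variant and leave the wave.

I'll still go along each mapped interval by eye, get someone else to do likewise, and check candidates by qPCR.

The evidence for these cutoffs is modest and isn't from mice. I'll see whether small known deletions pass and refuted calls fail, lowering the bar if genuine signals are compressed. Mosaic founders would need a different analysis.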